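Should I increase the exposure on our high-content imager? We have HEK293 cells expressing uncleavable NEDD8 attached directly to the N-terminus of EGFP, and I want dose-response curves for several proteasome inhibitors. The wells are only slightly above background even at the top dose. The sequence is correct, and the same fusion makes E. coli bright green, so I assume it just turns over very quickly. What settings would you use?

I would reclone before adjusting the camera. That direct junction makes EGFP almost nonfluorescent in mammalian cells, even though it is bright in bacteria. Your inhibitors may be raising protein levels substantially, and longer exposures may mostly collect light from a little cleaved GFP.

Put eight spacer residues between the domains and keep the cleavage-blocking mutations. This can bring back fluorescence while leaving the protein unstable. It has only been demonstrated in one mouse line, so test it in your HEK293 cells.

Give them the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours, alongside untreated controls. Image them and run an unsaturated GFP western on matching wells. Divide the increase in mean cell intensity by the increase in the roughly 36 kDa band. Compare that ratio with the one for an established fluorescent, destabilized GFP on the same membrane. If yours is several times lower, switch spacers or build your curves from westerns.

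Also confirm rapid turnover with a cycloheximide chase, and blot before calling any compound inactive.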